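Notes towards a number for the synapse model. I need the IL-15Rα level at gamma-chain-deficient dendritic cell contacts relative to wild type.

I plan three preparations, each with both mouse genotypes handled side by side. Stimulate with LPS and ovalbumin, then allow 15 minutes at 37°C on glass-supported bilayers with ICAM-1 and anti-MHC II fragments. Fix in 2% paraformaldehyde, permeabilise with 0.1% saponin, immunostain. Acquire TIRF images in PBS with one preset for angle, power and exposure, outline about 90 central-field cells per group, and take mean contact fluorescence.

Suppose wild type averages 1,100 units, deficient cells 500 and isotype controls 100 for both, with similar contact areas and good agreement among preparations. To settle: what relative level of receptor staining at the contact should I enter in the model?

TIRF excites fluorophores within roughly 100–200 nm of the glass, so mean contact fluorescence reports antibody bound in and just above the contact membrane. With fixed settings and an unsaturated detector, that reading is approximately a background term plus a term proportional to specific staining. The background includes camera offset, autofluorescence and nonspecific antibody binding, which the isotype control estimates together. It has to be subtracted before taking a ratio.

Wild type gives 1,100 − 100 = 1,000 specific units. Deficient cells give 500 − 100 = 400. The ratio is 400/1,000 = 0.40. Dividing the raw values would give about 0.45, understating the reduction.

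Could the difference be optical? TIRF intensity depends on penetration depth and position in the field, so the genotypes would need to be illuminated differently, or sit at quite different heights, to create a 2.5-fold gap. Here they share the angle, power, exposure, mounting medium and central field, and attach through the same ligands. Similar contact areas give no hint of poorer adhesion, and the result repeats across side-by-side preparations. There is no reason to apply an optical correction.

Saponin lets the antibody reach receptor in vesicles just above the membrane as well, in both genotypes. The quantity is therefore staining in the contact zone, which is what the model entry calls for. Because the areas are similar, about the same ratio applies to total staining per contact as to staining per unit area.

For uncertainty, calculate the corrected ratio separately in each preparation and use the spread of those three values, since the preparations are the independent replicates.

Model entry: with wild type set to 1.0, IL-15Rα staining at gamma-chain-deficient contacts is 0.40, a 60% reduction, at 15 minutes.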